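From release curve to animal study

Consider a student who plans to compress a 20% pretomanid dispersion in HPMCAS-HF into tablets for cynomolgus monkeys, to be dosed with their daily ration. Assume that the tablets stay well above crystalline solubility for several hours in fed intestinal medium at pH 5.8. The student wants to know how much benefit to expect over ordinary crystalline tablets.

One curve cannot answer this. Fed monkeys reportedly have an intestinal pH of 5–6, and at pH 5.0–5.5 acidity holds this dispersion to about crystalline solubility. Compare its release rate and plateau with those of crystalline drug in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0, using paddles at 75 rpm and 37 °C.

Food delays and tends to lower the dispersion's exposure in monkeys, though the link to intestinal pH remains unproven. When only the dispersion's release drops, measure the benefit by dosing matched tablets fed and fasted, with sampling through 24 hours.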